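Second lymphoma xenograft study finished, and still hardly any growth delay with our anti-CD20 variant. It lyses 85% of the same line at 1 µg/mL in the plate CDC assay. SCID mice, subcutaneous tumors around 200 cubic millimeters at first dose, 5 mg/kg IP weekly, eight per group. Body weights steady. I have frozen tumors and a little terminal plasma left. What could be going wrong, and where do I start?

My best bet is that your plate assay measures killing the mice cannot deliver. If it used human or rabbit serum, it flatters the antibody, because laboratory mouse complement is weakly lytic and anti-CD20 activity in mice depends largely on Fc receptors on macrophages.

- An effector mismatch is likeliest, especially if your variant sacrifices Fc receptor binding. Compare it with rituximab in CDC using fresh mouse versus human serum, and in phagocytosis with mouse macrophages. If only rituximab drives phagocytosis, restore that function or change models.
- Exposure may be low, since Fc changes can speed clearance. Spend your plasma on a human IgG ELISA. Troughs below roughly 10 µg/mL would push me to 10 mg/kg twice weekly.
- Established tumors may be poorly penetrated or have lost CD20. Stain sections for human IgG and CD20, using an antibody against its intracellular tail. Patchy coating argues for earlier, higher dosing, while antigen loss calls for rechecking the line.

Start with the ELISA and serum comparison. Then pilot treatment at about 100 cubic millimeters with rituximab and isotype arms. If rituximab also fails, try a disseminated model.

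Check the exact strain too, because NOD SCID mice lack C5 and cannot lyse cells through complement. If the variant is designed around CDC, patient lymphoma cells in human serum are the better test.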